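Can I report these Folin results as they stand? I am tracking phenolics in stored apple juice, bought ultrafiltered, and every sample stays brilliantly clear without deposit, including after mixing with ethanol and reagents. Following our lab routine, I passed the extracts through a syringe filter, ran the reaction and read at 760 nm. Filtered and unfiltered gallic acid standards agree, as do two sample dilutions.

Yes, you can. Filtering ahead of the reaction causes trouble in cloudy extracts, where particles carry reactive material away, and those are better reacted first and filtered just before reading. Your juice was ultrafiltered before you bought it and remains clear, so there are no such solids to lose. Keep your routine and calculate gallic acid equivalents by subtracting the calibration intercept from the blank-corrected absorbance, dividing by the slope and multiplying by the dilution factor. As usual, mention that Folin also counts ascorbate and other reductants.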